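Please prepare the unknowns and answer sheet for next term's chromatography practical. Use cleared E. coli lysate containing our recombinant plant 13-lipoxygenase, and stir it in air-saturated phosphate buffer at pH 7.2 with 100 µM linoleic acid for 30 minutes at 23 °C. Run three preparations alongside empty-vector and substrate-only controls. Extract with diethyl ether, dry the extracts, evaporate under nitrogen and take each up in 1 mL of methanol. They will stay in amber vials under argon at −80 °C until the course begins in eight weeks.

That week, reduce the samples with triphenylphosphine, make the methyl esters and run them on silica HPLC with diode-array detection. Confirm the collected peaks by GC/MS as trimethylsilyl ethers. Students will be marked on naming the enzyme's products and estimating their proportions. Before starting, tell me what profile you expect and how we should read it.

I expect one dominant product, the 13-hydroperoxide of linoleic acid with 9Z,11E geometry. After reduction and methylation, the students will see it as methyl 13-HODE, probably around nine tenths of the diene signal, with a little 9-HODE and some E,E isomers. I am confident of the main peak, though less sure of its exact share.

Oxygen shortage could encourage side reactions and erode specificity, but air-saturated buffer holds about 260 µM oxygen against 100 µM substrate, and stirring replenishes it. A pH of 7.2 might give more 9-isomer with some lipoxygenases, yet that would be real enzyme output and would belong on the answer sheet. Oxidation by the lysate or by air could be mistaken for enzyme activity, but the empty-vector and substrate-only controls will reveal both.

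The eight weeks as unreduced hydroperoxides give me more pause, because radical rearrangement could shift both position and geometry, leaving students to credit the enzyme with storage products. However, these are dilute extracts in methanol, separated from the lysate and kept dark under argon at −80 °C. I would expect very little change, so reducing them early offers no worthwhile gain.

On silica, the main 13-isomer should elute ahead of the 9-isomers. The Z,E dienes absorb near 234 nm and the E,E forms slightly lower, with responses similar enough for peak areas to give approximate proportions. The trimethylsilyl derivatives should show a molecular ion at m/z 382, with 311 favoured for the 13-isomer and 225 for the 9-isomer. Neither method separates enantiomers, so the S configuration remains an inference.

I will prepare and store the unknowns as written. The answer sheet will name 13-HPODE as the main product, detected as methyl 13-HODE, take its proportions from the three preparations as measured that week, and treat minor peaks matched in the controls as background.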